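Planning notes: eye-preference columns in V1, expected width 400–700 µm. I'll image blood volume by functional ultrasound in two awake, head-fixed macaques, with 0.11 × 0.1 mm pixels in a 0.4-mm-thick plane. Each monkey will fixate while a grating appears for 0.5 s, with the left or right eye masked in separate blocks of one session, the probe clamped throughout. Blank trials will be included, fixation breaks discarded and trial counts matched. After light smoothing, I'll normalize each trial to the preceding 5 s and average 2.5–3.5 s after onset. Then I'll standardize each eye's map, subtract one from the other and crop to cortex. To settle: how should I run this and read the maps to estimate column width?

My first worry is that eye and block are tied together, so a change between acquisitions could survive subtraction. Penetrating vessels run radially, and their residue could look columnar. But the probe stays clamped, each trial has its own baseline, and standardization removes overall gain differences. An artefact would need to be stimulus-locked and reverse sign repeatedly at roughly half-millimetre intervals. Drift and arousal are mostly much broader, so I think that unlikely, and the blanks and split trials let me check.

Next I consider geometry. A 400–700 µm column spans about four to seven pixels, enough if smoothing stays light. The slice matters more: stripes crossing it at 45° look about 1.4 times wider, and those running nearly parallel blur together within its 0.4 mm thickness. That should widen or erase some bands while leaving well-oriented stretches measurable.

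I would go ahead, alternating eye blocks if practical and standardizing within responsive cortex. I expect alternating bands in V1, probably clearest in the middle layers. I would confirm that they keep their positions in independent halves of the data and vanish in same-eye and blank subtractions. Then I would trace a profile parallel to the cortical surface at mid-depth and measure between zero crossings, checking against half the repeat period. I expect roughly 500–700 µm, which I would report per monkey as apparent in-plane width, good to about a pixel or two, treating unusually broad bands as probable oblique cuts.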